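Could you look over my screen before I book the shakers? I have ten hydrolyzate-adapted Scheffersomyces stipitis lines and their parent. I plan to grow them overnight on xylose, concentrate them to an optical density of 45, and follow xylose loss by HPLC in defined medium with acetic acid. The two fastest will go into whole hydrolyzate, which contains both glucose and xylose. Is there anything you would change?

Add a glucose-grown inoculum for every strain. In hydrolyzate, your cells will use glucose first and then induce xylose metabolism under acid stress. Adaptation may have improved that transition, which xylose-grown cells skip, so your screen could discard the best line.

1. Grow each strain, parent included, in media identical except for 50 g/L glucose or xylose.
2. Harvest at the same growth stage with sugar remaining, wash without sugar, and pitch promptly at your planned density.
3. Use 60 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration.
4. Calculate q = xylose concentration drop / (time × mean biomass concentration), over one window starting at pitching and ending before any flask runs out. Record ethanol yield.
5. Rank against the parent within each preculture, and test for a strain × preculture interaction before pooling.

Evidence that rankings reverse is limited, but this will show whether yours do. If so, favor the glucose-grown ranking, then confirm specific and volumetric rates in hydrolyzate.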